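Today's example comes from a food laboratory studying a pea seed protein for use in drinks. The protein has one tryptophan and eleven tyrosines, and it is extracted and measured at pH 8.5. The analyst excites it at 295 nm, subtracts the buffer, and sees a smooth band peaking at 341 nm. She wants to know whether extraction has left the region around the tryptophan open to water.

Before you interpret that peak, ask what is emitting. Light at 295 nm passes over neutral tyrosine, but it excites the ionized form, tyrosinate, which emits at 340-345 nm. You learned that tyrosine's pKa is near 10.5, yet some proteins lower it to 7 or 8. Such a residue is mostly ionized in her sample, and its light could make a buried tryptophan look partly exposed. The buffer blank contains no protein, so it cannot correct this.

She should therefore express a variant with the tryptophan replaced and record it at the same concentration, pH and settings. This is the measurement to remember. If the variant is essentially dark, she can read her peak as usual.

If it emits, she titrates its absorbance at 295 nm against pH, alongside free tyrosine. A rise near her working pH supports tyrosinate, once impurities and unfolding are excluded. She then incorporates 7-azatryptophan at the original site using a tryptophan auxotroph, excites at 310 nm, and detects near 380 nm. Provided unlabelled protein gives no band and labelled protein behaves normally, she is now observing that site alone.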